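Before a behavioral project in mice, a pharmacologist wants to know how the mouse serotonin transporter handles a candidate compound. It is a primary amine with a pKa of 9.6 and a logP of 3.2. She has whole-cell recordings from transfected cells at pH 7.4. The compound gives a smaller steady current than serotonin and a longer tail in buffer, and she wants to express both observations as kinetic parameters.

The compound is both lipophilic and titratable, so its neutral form can bypass the transporter. Passive influx scales with C·f, where C is concentration and f = 1/(1 + 10^(pKa − pH)). Here f is about 0.6% at pH 7.4 and 0.008% at pH 5.5. Recording at external pH 5.5 throughout therefore cuts entry about 80-fold, relieving inhibition from inside.

Some amine still enters and later escapes. If A is the active fraction of transporters, washout roughly follows

dA/dt = −kA + k_on·L·T,

where k is the intrinsic decay rate, k_on the binding constant for association, L the leaked amine concentration and T the free outward-facing fraction. Acid shrinks L, but any remainder prolongs the tail. Saturating blocker drives T toward zero, leaving a single exponential with rate k.

She should therefore switch from five to ten times Km into 100 µM cocaine at pH 5.5 within 100 ms, and do likewise for serotonin. The rates may become identical, meaning only that release is no slower than the return step.

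Findings elsewhere are inconsistent, so check acid tolerance, blocker speed and both washouts on the mouse transporter.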